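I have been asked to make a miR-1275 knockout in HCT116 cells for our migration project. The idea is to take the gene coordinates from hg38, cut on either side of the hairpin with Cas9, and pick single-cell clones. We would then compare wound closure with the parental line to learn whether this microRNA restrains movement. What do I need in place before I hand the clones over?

Above all, I need evidence that the mature RNA is gone. Genotyping only tells me about chromosome 6, and miR-1275 also matches a transcribed stretch of ribosomal DNA (rDNA). There are hundreds of those repeats, mostly missing from hg38.

I shouldn't assume they make the microRNA, since their signal could come from paused transcripts or rapidly degraded pieces. Labs get different results here, and in MCF-7 cells the annotated deletion does eliminate the RT-qPCR signal. I need the answer for HCT116.

First, I'll search hs1, a complete assembly, with the mature sequence and list the matches as candidates.

Next, I'll realign available raw reads to both rDNA and the annotated locus, turning rRNA filtering off and keeping multimappers. In nascent RNA data, I'll look for transcript ends that coincide with the microRNA. Only reads running past the shared sequence can tell the loci apart, and even those won't establish where the mature product comes from.

Then I'll make the deletion and keep at least two clones in which sequencing confirms that every copy of the annotated gene is missing.

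The deciding experiment is RT-qPCR for mature miR-1275 in those clones and the parental line, with a spike-in and a target-free blank. The parent must read clearly above the blank, or I have no way of seeing a loss.

If the clones still give signal, I'll sequence their small RNAs, retaining reads as short as 16 nucleotides, because the assay can pick up longer fragments too. Should plenty of mature RNA remain, I won't label the clones null, and I'll test the other candidates before naming a source.

If the clones fall to the blank, I'll treat the annotated gene as the main source in our cells and hand them over for wound assays.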